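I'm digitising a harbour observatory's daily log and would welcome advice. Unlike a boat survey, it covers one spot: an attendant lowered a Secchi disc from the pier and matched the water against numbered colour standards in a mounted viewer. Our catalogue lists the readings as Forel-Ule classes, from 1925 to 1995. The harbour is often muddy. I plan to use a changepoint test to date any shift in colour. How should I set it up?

Each entry is the closest match among whichever standards the viewer held. With only Forel's set (1-11) installed, muddy water could never receive a Ule class (12-21). Your test might therefore date an unrecorded refit.

Leave outliers in for now. Reconcile any separate Ule numbering, blank impossible codes and chart each year's classes. Next, select days when the disc vanished within about 2 m, adjusting this rough threshold until brown classes are common in years that clearly had both sets.

Take the proportion of those days scoring at least 12 in the full-scale years, and multiply it by every other year's number of turbid days. Years that should have plenty but have hardly any were probably capped, particularly if 11s or empty entries accumulate.

Remove those stretches entirely and search for changepoints only after high classes become routine. With one pier you cannot check for a simultaneous jump elsewhere, so compare equally turbid days in the same season. Report the answer before and after removal, and fall back on Secchi depth if little colour record survives.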